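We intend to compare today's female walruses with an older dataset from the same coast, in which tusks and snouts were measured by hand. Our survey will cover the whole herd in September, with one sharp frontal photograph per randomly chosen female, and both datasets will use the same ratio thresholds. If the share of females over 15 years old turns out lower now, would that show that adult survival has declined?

You would be setting lengths measured directly against lengths measured in projection. A ruler follows an object whichever way it points, but a photograph captures only the part lying across the view. Unnoticed tilt thus takes length from one side of the comparison alone.

The oldest class begins at a tusk-to-snout-width ratio of 1.27. A female whose true ratio is 1.35 will measure about 1.22 if her tusks are tipped 25 degrees toward you, and will join the 10–15-year-olds. Old females could appear to have vanished while lying on the beach in front of you.

That result alone would not demonstrate poorer survival, because ages from single stills tend to come out low even when the pose looks right. Record about 80 seconds of video centred on each selection, examine the alternatives for every female, and measure the frame with the least tilt out of the image plane. Score a subsample from both the first acceptable and the best frame, and give the mean signed change by initial class, with a bootstrap interval. Should single photographs be all you can get, pool both datasets into 0–2, 3–5 and 6+ years, forgo the claim about the oldest females, and say that the photographic ages are probably underestimates.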